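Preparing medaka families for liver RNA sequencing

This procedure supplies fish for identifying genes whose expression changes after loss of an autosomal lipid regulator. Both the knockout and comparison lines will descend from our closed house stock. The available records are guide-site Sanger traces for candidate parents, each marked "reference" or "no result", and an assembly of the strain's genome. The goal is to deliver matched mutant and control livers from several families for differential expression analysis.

Establish that every founder has two intact copies of the gene before breeding any cohort. A "reference" trace can come from one chromosome if a deletion has removed a primer site from the other. Such parents can produce controls that already lack the regulator, flattening the expression differences you want to find.

1. Measure target dosage in unmated candidates of both sexes. Use quantitative or digital PCR against a single-copy autosomal reference, accepting normal sequence with a ratio near 1 and rejecting ratios near 0.5. Check the assay on known genotypes, because it must reliably resolve a twofold difference.

2. Reopen every "no result" record. Amplify the target, an adjacent exon, and an unlinked control, running the other candidates alongside. Persistent target failure with a working control suggests a homozygous deletion.

3. Define any missing segment with amplicons along the gene, and sequence cDNA between the retained exons to confirm it. Keep affected fish in their own tank, since they and their offspring provide assay standards.

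4. Estimate how many candidates you will lose. Under random mating, a homozygote fraction of q² implies a carrier fraction of 2q(1−q), so one homozygote in 25 means that about a third are carriers. A few dozen fish without a failure do not clear the stock, and neither does the assembly.

5. Resolve doubtful fish by PCR across the mapped junction or by crossing to a deletion homozygote. Genotyping n offspring misses a carrier with probability 0.5ⁿ, about 0.4% for eight.

6. Spawn cleared fish in single pairs. Recheck offspring dosage and phenotype before mixing families, because pooling makes errors hard to trace.

7. Before dissection, verify that each apparent edited homozygote has two copies and two parents carrying the edit. An edit opposite a deletion gives the same trace.

Whether our stock carries such an allele is unknown until it is tested. Skip founder screening only when those individuals already have verified sequence and copy number across the gene.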